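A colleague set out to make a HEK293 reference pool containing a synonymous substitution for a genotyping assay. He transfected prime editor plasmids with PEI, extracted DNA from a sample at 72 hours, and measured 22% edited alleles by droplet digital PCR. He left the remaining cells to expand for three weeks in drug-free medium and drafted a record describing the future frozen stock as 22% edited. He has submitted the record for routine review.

Measure the pool again every three days until the value settles, and label the stock from a sample taken at freezing. An unselected, PEI-transfected pool should be expected to lose edited cells after day 3, even with a harmless substitution. The likely explanation is that the cells receiving enough plasmid to be edited also suffer most from delivery. Digital PCR counts precisely, but it is counting a changing population.

Report retention as the settled value over the 72-hour value. For scale, a lag of d doublings takes an edited cell fraction p to p/[p + (1 − p)2^d], so a single doubling nearly halves a modest fraction. Allele fractions follow this only approximately. Support for the decline is limited and toxicity is unproven, so repeat the measurements whenever the cells or reagent change.

If the value falls, test the substitution before blaming it. With no fluorescent signal to sort on, isolate and genotype several edited and unedited clones and let them recover. Combine edited cells 1:1 with unedited cells and, separately, with the parental line. Sample at three-day intervals for twelve days. Unchanging mixtures point to delivery. Reporter silencing needs no control here, because the assay reads DNA.

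Should the stock prove too dilute, compare milder reagents by their late yield. They may only lessen the loss. The next option is a piggyBac transposon carrying the guide and a CAG-driven editor joined through P2A to puromycin resistance, kept under constant selection. Do not carry over the standard CMV promoter, which can perform poorly once integrated. Keep a transient culture for comparison, and investigate editor expression before guide design if a week of selection yields little editing.

Finally, excise any transposon from the bulk culture before deriving clones, since some clones resist removal. Use excision-only transposase and thymidine kinase counterselection, then check for surviving unexcised cells by quantitative PCR.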